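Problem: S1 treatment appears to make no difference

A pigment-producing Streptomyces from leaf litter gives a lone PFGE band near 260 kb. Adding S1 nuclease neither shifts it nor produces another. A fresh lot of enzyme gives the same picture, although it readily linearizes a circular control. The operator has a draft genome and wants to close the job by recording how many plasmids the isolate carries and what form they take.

Explanation: An unchanged pattern sets only a lower limit on plasmid number. S1 may have released a second, circular plasmid from the well into the very position the first one occupies. Changing enzyme lots cannot distinguish them, and band brightness is inconclusive.

To check the count: Examine the draft for unassigned replicons, and verify possible circles by outward PCR and sequencing of the junction. Prepare probes that each recognize only one replicon. Blot the treated and untreated lanes, making sure the wells are transferred too. Look for a probe whose target lies in the well without S1 but at 260 kb with it. That target is a circle additional to the plasmid seen untreated.

To check the form: Do not infer linearity from migration, because circles sometimes band in both lanes. Digest at a unique site distant from the predicted ends. A circle opens into one fragment of its whole length, while a linear plasmid splits into two shorter fragments. Probe on both sides of the site to see both.

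If only gels are available: Record one or more plasmids near 260 kb, possibly linear, with co-migration not ruled out.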